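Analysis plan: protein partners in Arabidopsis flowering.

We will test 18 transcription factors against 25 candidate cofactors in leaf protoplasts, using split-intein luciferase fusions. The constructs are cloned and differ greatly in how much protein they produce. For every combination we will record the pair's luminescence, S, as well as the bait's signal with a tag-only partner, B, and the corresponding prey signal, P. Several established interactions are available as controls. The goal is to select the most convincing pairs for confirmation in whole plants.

Light in this assay arises when two intein halves meet and splice luciferase together. Binding promotes those meetings, but chance encounters also produce light, especially between abundant proteins. Raw signal therefore favors high expression. Dividing by B × P assumes that this background rises proportionally with the product. If it rises more slowly, division overcorrects, exchanging a bias toward abundant proteins for a bias toward scarce ones. We will therefore measure the relationship.

1. We will assemble about 80 presumed non-interacting pairs covering the candidates' full range of B × P. This is the most important design choice. Because flowering regulators often bind one another, we will include partners from unrelated processes.
2. Negatives, candidates, established interactions, and all tag-only controls will be measured in the same experiment.
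3. Setting aside a quarter of the negatives, we will fit log S = α + β·log(B × P) to the rest, using base-ten logarithms. Both coefficients will come from our own data. Candidates will be excluded because real interactions could pull the line upward.
4. Every pair will be ranked by score = log S − α − β·log(B × P). Zero represents expected background, and one represents ten times that level.
5. Pairs above the negatives' 95th percentile will advance, giving roughly 95% specificity. Candidates outside the calibrated range will be flagged.
6. We will plot the negatives' scores against log(B × P), looking for a narrow, level band without curvature. The withheld negatives provide the real test, since fitting forces the others to have zero slope.

Evidence for this correction is narrow and may not transfer to protoplasts. We will compare raw, divided, and fitted scores on positives and withheld negatives, using ROC area and sensitivity at high specificity. If β is near one, division should do about equally well. A strict cutoff may miss around half of true interactions, so favored candidates with low scores will be retried in another tag orientation.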